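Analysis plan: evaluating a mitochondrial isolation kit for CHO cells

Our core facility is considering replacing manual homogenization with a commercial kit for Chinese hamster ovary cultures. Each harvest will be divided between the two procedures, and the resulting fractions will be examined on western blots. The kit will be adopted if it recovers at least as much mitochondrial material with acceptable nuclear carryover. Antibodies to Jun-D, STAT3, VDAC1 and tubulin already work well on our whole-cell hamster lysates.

The decision depends chiefly on having a marker that follows nuclear material alone, so we will add histone H3 to the panel. Good performance in lysate does not show that an antibody's target stays in one compartment. Jun-D and c-Jun have mitochondrial pools in certain human lines, including HepG2, and STAT3 is also reported in mitochondria. If CHO cells are similar, these proteins would make a sound procedure look dirty. We lack evidence on that point, but can examine it by probing Jun-D beside H3.

First, process the manual half by gentle homogenization and a 7-minute spin at about 720 × g. Draw off the top 70% of the liquid and spin it for 12 minutes at 10,000 × g. Process the other half as the kit directs. Save all three fractions from both and record protein recovery.

Second, run matched fractions on one gel at 18 µg per lane. Stop before the dye leaves the gel and transfer to 0.2 µm membrane, since the roughly 17 kDa histone is easily lost.

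Third, probe for H3, VDAC1 and tubulin, and verify that both nuclear lanes give heavy H3 bands. Without that control, an empty mitochondrial lane is uninformative.

Fourth, score each mitochondrial fraction. A pass requires enriched VDAC1, weak tubulin and H3 that is invisible or only just visible after extended exposure. Jun-D cannot overturn a pass, and it will have no numerical tolerance because no baseline for its mitochondrial abundance exists.

Fifth, where H3 is evident, repeat the nuclear spin or reduce the force of disruption, then reassess both purity and recovery.

Finally, compare yields among passing preparations, and adopt the kit if it passes consistently and matches or exceeds manual recovery. The report will state that other co-sedimenting organelles, including endoplasmic reticulum, were not assessed and may contribute to the measured protein.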